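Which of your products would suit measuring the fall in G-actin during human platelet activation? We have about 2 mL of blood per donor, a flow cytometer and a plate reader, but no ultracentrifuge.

I don't sell products, but I'd use fluorescent DNase I, such as the Alexa Fluor 488 conjugate from Thermo Fisher, with far-red phalloidin on your flow cytometer. Your 2 mL is ample. Skip G/F sedimentation kits, which generally need an ultracentrifuge.

1. Collect into citrate and spin at 150 to 200 g for 10 to 15 minutes without the brake. Keep the platelets at room temperature, because chilling triggers actin assembly.
2. Dilute the platelet-rich plasma about tenfold in HEPES-Tyrode's buffer and rest it for 30 minutes.
3. Stimulate with 20 µM TRAP-6 without stirring, sampling at 0, 15, 30, 60 and 120 seconds.
4. Stop with an equal volume of 4% methanol-free formaldehyde for 15 minutes, then wash and permeabilize with 0.1% Triton for five minutes.
5. Stain for 30 minutes with about 0.3 µM DNase I, 0.15 µM phalloidin and anti-CD41.
6. Wash, gate on single CD41-positive platelets and compare median fluorescence with each donor's resting sample.

DNase I staining should fall as phalloidin rises, and pretreatment with cytochalasin D should blunt both changes.

For absolute amounts, the DNase I inhibition assay on fresh Triton lysates of washed platelets is the classic alternative. It needs an actin standard curve and a reader capable of kinetics at 260 nm or with a fluorescent DNA substrate.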